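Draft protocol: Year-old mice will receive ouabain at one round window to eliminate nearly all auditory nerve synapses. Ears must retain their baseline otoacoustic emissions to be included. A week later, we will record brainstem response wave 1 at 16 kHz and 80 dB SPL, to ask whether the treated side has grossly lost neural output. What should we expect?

Comments: Surgical damage to the middle ear could also shrink the wave, but the emissions requirement screens that out.

A strong stimulus can blur graded damage, possibly by recruiting distant responders. That may be why 60 dB predicts synapse counts better than 80 in aging mice. The advantage matters when counts are being estimated, however, and amounts to about half a synapse per hair cell. It cannot reverse a comparison between an innervated ear and one with almost no synapses. Successful treatment should leave wave 1 tiny or absent, so proceed as drafted.

1. Confirm that emissions are preserved.
2. Record each ear at 80 dB SPL.
3. Compare wave 1 between the treated and untreated sides.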